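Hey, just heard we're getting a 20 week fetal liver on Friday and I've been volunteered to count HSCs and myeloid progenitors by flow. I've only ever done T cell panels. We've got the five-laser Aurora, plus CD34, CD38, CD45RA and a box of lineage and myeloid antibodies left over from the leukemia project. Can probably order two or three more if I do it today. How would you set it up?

I'd run one tube with CD34, CD38, CD45RA, CD90, CD123, a lineage dump and a viability dye. Order CD90 and CD123 today unless they're in the box, with CD49f as your third. Give CD90 a bright dye such as PE, and add CD45 and CD10 if available. For the dump, use CD3, CD14, CD19, CD56, CD66b and CD235a, ideally in one colour. Leave out CD33, CD13 and CD117, which mark cells you want, and CD11b, which fetal HSCs can express.

If the box has CD66c or a pan-CD66 antibody, don't substitute it for CD66b. Like CD33, CD66c is broadly expressed on liver CD34+ cells at this age, so dumping on it risks losing HSCs, and counting either marker as myeloid can inflate your progenitor numbers. If you want to use them, give each its own channel and FMO, and check its overlap with your HSC gate.

Gate live singlets, then lineage-negative CD34+ cells. Within CD38 low or negative, HSCs are CD90+CD45RA−, refined by CD49f, and multipotent progenitors are CD90−CD45RA−. Within CD38+, exclude CD10+ B progenitors, then call CMPs CD123+CD45RA−, GMPs CD123+CD45RA+ and MEPs CD123−CD45RA−. Progenitor CD123 is fairly dim, so leave out the very bright cells, which are largely dendritic precursors. Report these as phenotypic populations, since the gates don't prove function.

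On Friday, weigh and mince the tissue, digest for about 30 minutes at 37°C in 1 mg/mL collagenase IV with DNase, and strain at 70 µm. It will be overwhelmingly erythroid, and nucleated red cells largely survive lysis, so CD235a matters. I'd use ammonium chloride lysis for counting. Ficoll gives a cleaner sample but loses more cells. Record the total viable yield, Fc block, and stain 3 to 5 million cells for 30 minutes on ice. Collect at least a million live events, aiming for a few hundred HSCs. Multiply each population's fraction of live cells by the yield, then divide by weight for cells per gram.

Bring single-stain references, unstained liver for autofluorescence extraction, and FMOs for CD38, CD90, CD123 and CD45RA, because these gates are much less distinct than CD4 and CD8. If you can, rehearse on cord blood beforehand, which will also expose degraded tandems in that leftover box. Freeze spare liver cells in 10% DMSO so you can repeat the stain.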